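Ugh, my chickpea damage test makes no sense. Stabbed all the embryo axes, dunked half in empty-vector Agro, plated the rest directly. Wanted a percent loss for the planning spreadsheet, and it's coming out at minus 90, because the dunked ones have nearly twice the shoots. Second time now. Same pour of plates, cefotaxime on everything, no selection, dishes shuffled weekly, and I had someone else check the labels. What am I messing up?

Probably nothing. Twice with those checks suggests the dunk really helps. Inoculation often costs shoots, but in some embryo tissue it adds to the stimulus from wounding, so an uninoculated control isn't necessarily your best case. Both halves were stabbed, so you're measuring the effect of dunking wounded axes, and your minus 90 is a 90% gain.

Which part helps is uncertain. It could be the liquid, which rehydrates the axes, rinses off wound exudates and supplies any sugar or hormones in your infection medium. It could also be the Agro itself, since empty-vector cells still provoke a response and some disarmed strains release cytokinin. If only the dunked axes get a dark spell, that could contribute too.

Split one batch of stabbed axes between direct plating, sterile infection medium and the Agro dunk, with about five dishes of six each and matched timing, acetosyringone and lighting. If the sterile dunk matches Agro, it's the soak, and that becomes your standard control. If only Agro helps, it's the bacteria, so use empty vector as your baseline. Hold waiting axes on moist paper, and add unstabbed groups with and without Agro if you want the effect of stabbing, since the dunk may only help wounded tissue.

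For the spreadsheet, enter no inoculation loss and use the dunked group's actual yield. Measure selection and rooting losses separately, as the gain may not hold under selection. Count axes with at least one usable shoot as well, because extra shoots on one axis may not be independent lines.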